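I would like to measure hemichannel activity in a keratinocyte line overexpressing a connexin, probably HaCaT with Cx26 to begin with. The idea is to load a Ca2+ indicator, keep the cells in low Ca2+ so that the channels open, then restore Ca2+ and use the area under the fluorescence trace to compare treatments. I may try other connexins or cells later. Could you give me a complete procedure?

Your most important choice is the starting Ca2+, and it should be 60 µM. From there, HaCaT cells overexpressing Cx26 respond with a spike within 20 seconds, followed by a broad wave that peaks at 2–3 minutes. Going down to 20 µM to open more channels eliminates the wave, for reasons still unresolved. Because the area relies heavily on it, sensitivity falls sharply and active channels can appear quiet.

1. Prepare matched, indicator-loaded cultures for your treatments, an untreated control and a validated hemichannel blocker.
2. Leave each in 1 mL of saline containing 60 µM Ca2+ for 15 minutes at room temperature.
3. Record the resting fluorescence.
4. Pipette 2 µL of 1 M CaCl2 beside the imaged field to reach 2 mM. The wave requires a final level above about 0.5 mM.
5. Record for ten minutes and integrate the signal relative to baseline.
6. Compare treatments against the gap between unblocked and blocked areas. Do not use the area if an inhibitor pushes traces below baseline, as can happen with Cx46.

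A 60 µM start is not a proven optimum, but it also detects inhibition in HaCaT cells overexpressing Cx26G45E or Cx46. The loss at 20 µM is established for overexpressed Cx26 in HaCaT, and you should not assume that other systems escape it.

When you change cells, or want to go lower with another connexin, run replicate cultures at 20 and 60 µM, each with and without blocker. If the gap narrows at 20 µM, stay at 60 µM. If the wave survives and the gap is clear and at least as large, you can use 20 µM. If neither level yields both a wave and a clear gap, check expression and try a higher start. For your first Cx26 experiments, go straight ahead at 60 µM.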